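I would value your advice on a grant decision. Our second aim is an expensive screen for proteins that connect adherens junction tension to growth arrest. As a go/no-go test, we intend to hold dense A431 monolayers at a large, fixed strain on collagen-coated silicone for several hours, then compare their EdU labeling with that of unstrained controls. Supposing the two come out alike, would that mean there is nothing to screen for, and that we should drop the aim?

No, that result would not justify dropping it. Confluent A431 cells show no clear proliferation change under sustained stretch alone, yet they show a junction-dependent decrease when stretched with focal adhesion kinase (FAK) inhibited. Stretch activates FAK, which favors growth and probably counterbalances the junctions. Your test could therefore reject the very response you hope to study. Results are mixed between labs, so establish it in your own stock before committing the money.

1. Expand the pilot to four concurrent groups, with strained and unstrained chambers each receiving vehicle or 10 µM PF-573228. Start treatment two hours early and continue it to the end. This is the change that matters most.
2. Apply 20% uniaxial strain for six hours, add 10 µM EdU, and hold for another two.
3. In companion chambers, verify that strain elevates FAK Tyr925 phosphorylation and that the compound suppresses the elevation.
4. Within each treatment, divide the strained EdU-positive fraction by the unstrained one. With FAK blockade verified, a lower ratio under the compound fits masking, though it may capture only part of the junctional effect. Redo any run in which cells detach or unstrained labeling is close to zero.
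5. Reproduce the decrease with an independent means of blocking FAK. Otherwise you risk screening for a sensitivity to stretch created by one drug.
6. Keeping FAK inhibited, compare strained and unstrained cultures after α-catenin or control knockdown. Disappearance of the decrease shows junction dependence. If it persists, look for residual junctions before ruling them out.

If the ratios are similar despite good blockade, the inhibitor has uncovered nothing extra, and you should find another assay before funding the screen. If a decrease appears, holds up with the second method and requires α-catenin, keep the aim and run the screen under FAK inhibition.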